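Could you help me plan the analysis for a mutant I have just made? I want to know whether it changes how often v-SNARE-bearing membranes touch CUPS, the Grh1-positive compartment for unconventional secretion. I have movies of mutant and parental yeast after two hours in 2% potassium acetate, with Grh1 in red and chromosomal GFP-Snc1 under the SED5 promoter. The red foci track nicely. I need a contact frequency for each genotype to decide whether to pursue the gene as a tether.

Your green reporter is weakly expressed Snc1, which becomes diffuse in almost all cells in acetate. Both genotypes could score near zero simply because the membranes are invisible, and you might discard a real tether. Its paralog Snc2 stays bright on the remodeled trans-Golgi network, so collect new movies as follows.

1. In both backgrounds, integrate a single GFP at the N-terminus of SNC2 under the SED5 promoter, retaining red Grh1.
2. In companion strains, check that the large green puncta overlap with Drs2-3xmCherry. This marker is integral to the membrane, whereas peripheral Golgi markers can detach during starvation.
3. Count cells with foci in each channel, so that you can distinguish missing compartments from missing contacts.
4. Acquire whole-cell stacks about every ten seconds, early and late in starvation, keeping movie lengths equal.
5. Divide the number of cells showing a contact by the number imaged, and also by the number containing both structures.

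Contacts are brief, and you should expect them in only around a tenth of parental cells. That estimate is tentative, so establish your own baseline before choosing a sample size.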